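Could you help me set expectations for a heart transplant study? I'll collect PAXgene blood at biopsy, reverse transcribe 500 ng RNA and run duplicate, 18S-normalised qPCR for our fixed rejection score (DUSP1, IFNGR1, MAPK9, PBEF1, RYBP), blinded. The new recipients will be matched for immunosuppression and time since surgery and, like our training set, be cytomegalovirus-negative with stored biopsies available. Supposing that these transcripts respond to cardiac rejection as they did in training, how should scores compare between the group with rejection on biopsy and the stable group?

Let's put the two groups side by side and ask what separates them besides rejection. Steroid exposure would be our first candidate, because DUSP1 responds to glucocorticoids and prednisone changes the blood's leukocyte mix. To create or erase the signal, though, exposure would have to differ systematically between groups. We have matched immunosuppression and time since surgery, and blood taken at biopsy ordinarily precedes treatment prompted by the result. Any remaining variation should mostly add scatter. Cytomegalovirus status is also the same throughout.

Next we ask whether the reference really cancels. Because 18S is so abundant and stable, it tracks RNA input better than it tracks mRNA quality. However, PAXgene stabilises RNA at collection, both groups contribute 500 ng, and the assays are blinded, so we have no reason to expect an error that favours one group. A run offset relative to training could move everyone's scores and shift the old cutoff, but it would preserve the group difference if samples are mixed across plates.

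Given that the transcripts respond as they did before, we should see the rejection group score higher, assuming that the score is oriented so that higher means rejection, and the stable group resemble the stable training samples. We should expect some overlap, and probably somewhat less separation than the original fit, since training performance is optimistic and biopsies are imperfect. With the coefficients kept fixed, this is a sound validation for cytomegalovirus-negative recipients like these.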